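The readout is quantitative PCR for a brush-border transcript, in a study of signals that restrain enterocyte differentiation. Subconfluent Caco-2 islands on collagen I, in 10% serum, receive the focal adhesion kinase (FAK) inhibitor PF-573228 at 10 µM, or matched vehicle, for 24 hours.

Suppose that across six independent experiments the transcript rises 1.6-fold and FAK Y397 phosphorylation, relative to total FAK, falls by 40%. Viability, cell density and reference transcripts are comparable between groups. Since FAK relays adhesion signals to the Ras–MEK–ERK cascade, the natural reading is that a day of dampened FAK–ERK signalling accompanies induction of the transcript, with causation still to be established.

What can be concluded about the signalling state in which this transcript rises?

So the transcript rises across six experiments, and with density, viability and reference transcripts comparable, crowding, cell death and normalisation are unlikely explanations. Y397 phosphorylation is down 40% relative to total FAK, which shows that autophosphorylation was partly inhibited when the cells were sampled.

Getting from there to dampened ERK takes another step, though. FAK can feed Ras–MEK–ERK, but is it the limiting input in these cells? They're in 10% serum, whose growth factors and lipids can drive that cascade through their own receptors. They're also on collagen, where adhesion can signal through routes such as Shc, and 60% of the Y397 signal remains. ERK could easily be running as before.

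Then there's the timing. Even if ERK dipped at first, that would relieve its negative feedback on SOS and Raf, and 24 hours is plenty of time to recover or overshoot. So sustained suppression, a brief dip, no change and an increase all fit these measurements.

Could the transcript itself tell us ERK is down? Only if we assume that lower ERK is what induces it, which is circular. FAK has other outputs, and at 10 µM this inhibitor may affect other kinases too. Saying that causation remains open doesn't rescue the reading, because even "accompanies" asserts a fall in ERK activity that nobody has measured. Finding out would take phospho-ERK relative to total ERK at early, intermediate and 24-hour points, against time-matched vehicle under these same conditions.

For now, I'd conclude that the transcript rises 1.6-fold under PF-573228, alongside partially reduced FAK Y397 phosphorylation, with the state of ERK unknown. I'd leave "dampened FAK–ERK signalling" out of the description unless that time course supports it.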